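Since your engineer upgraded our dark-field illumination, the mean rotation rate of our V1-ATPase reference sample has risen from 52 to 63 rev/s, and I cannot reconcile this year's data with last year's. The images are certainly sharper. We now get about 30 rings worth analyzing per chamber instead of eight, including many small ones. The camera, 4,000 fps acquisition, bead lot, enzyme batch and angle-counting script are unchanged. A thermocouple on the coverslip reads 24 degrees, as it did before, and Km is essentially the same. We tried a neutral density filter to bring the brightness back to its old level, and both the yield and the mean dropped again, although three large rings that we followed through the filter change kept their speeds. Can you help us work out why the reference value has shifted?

The likeliest explanation is that you are now measuring faster particles that were always there but were too dim to give clear rings. Selecting rings can favor slow rotors while leaving Km unchanged. Your filter test points to this: the yield and mean fell together while individual rotors kept their speeds. Heating or another effect of light on the enzyme should have changed those three as well.

Scattering falls steeply with particle size, so the old illumination probably favored larger beads and aggregates. These have more viscous drag, as do beads attached farther off axis, which may explain the slower rotation.

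You can check this with existing recordings:

- Plot speed against ring radius for both years at the same ATP concentration. I would expect overlap at shared radii, with this year's data extending to smaller, faster rings. Compare spot brightness too, scaled for the illumination, since radius is an imperfect measure of drag.
- Restrict this year's data to particles that would have passed last year. The mean should return to about 52 rev/s. If eight of every 30 average 52, the other 22 should average about 67.
- Track every single bead, including blobs, since even 63 may be low. Compute the power spectrum of x + iy and subtract reverse from forward power, which cancels nonrotational noise on average. Select rotors by their fractional forward excess above drift frequencies, using a threshold that almost no beads pass in reverse or without ATP. Take each speed from the center of a Gaussian fitted to the difference, excluding pauses.
- Check that your script and the spectrum agree on a dozen clean rings, then compare spectral speeds between rings and the other rotors. Avoid angle counting on noisy tracks, because false crossings of the center lose turns.

If matched particles still differ, record 10 to 20 rotors, including the smallest you can follow, with and without the filter. A rate that changes with brightness only for faint spots points to a tracking error, such as missed turns in the dim images.

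For comparisons between years, reanalyze both datasets spectrally, which should narrow the gap. If only last year's rings were saved, apply one radius and brightness window to both datasets, or use the filter to reproduce the old conditions. Then establish a new spectral reference value with its selection criteria written down. Last year's data should remain valid for the particles they sampled, but may underestimate the population mean.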